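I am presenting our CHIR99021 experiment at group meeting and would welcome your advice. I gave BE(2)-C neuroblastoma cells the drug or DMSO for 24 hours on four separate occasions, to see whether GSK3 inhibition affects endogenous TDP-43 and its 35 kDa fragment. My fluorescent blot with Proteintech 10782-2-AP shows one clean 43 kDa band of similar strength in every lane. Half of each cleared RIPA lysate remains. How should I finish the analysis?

Reporting "no effect" now would treat an undetected fragment as an unchanged one. CHIR99021 can cut the fragment by more than half while full-length protein barely moves. Your antibody can miss that fragment at basal levels despite having an overlapping immunogen, so the empty region in your DMSO lanes is no proof that cleavage is absent.

1. Switch to Abcam ab57105, a mouse monoclonal. This is the change most likely to affect your answer. It has not been favoured in every laboratory and lots can differ, so test it beside your polyclonal on duplicate DMSO lanes.
2. Run the remaining lysates on a 4–12% gel and transfer wet onto PVDF. Leave the primary on overnight at 4°C, diluted 1:1,000. Remember to change your near-infrared secondary to anti-mouse.
3. Scan so that the 43 kDa band stays below saturation, then take an overexposed view to find the fragment. Quantify a band only from a raw scan where it is unsaturated, and verify that full-length signal does not bleed into the 35 kDa box.
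4. Inspect the controls first. Their fragment needs to be bright enough that less than half of it would still be measurable. Extra exposure may not rescue a faint band, because background grows as well.
5. Remove local background and plot three ratios relative to DMSO: full-length/loading control, fragment/loading control and fragment/full-length. If the last two fall together, normalisation is an unlikely explanation. Four to six biological replicates is a sensible range for an effect this large.
6. With spare cultures, test the band's identity. TDP-43 knockdown should diminish it, and if caspases generate it, staurosporine should strengthen it and Q-VD-OPh should weaken it.

Label your slide "soluble 35 kDa fragment". Should it fall, you will need further experiments to separate slower production from faster removal or aggregation.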